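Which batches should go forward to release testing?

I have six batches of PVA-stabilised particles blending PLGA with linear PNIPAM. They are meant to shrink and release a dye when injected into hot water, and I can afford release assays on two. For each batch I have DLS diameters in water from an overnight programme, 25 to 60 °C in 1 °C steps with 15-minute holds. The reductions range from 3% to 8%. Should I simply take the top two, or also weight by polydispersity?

Best answer: Remeasure before ranking. Your application heats the particles in seconds, whereas your programme averaged below 0.07 °C/min. With uncrosslinked PNIPAM, faster passage through the transition gives smaller particles, and holding them hot in water does not remove the difference. A batch that loses a few percent overnight might lose half its diameter on sudden heating.

Bring all six to the same concentration. Take five readings at 25 °C, go straight to 60 °C at 10 °C/min or faster, wait about 30 seconds and take five more once stable. Cool, check that the starting distribution returns, and complete three to five cycles.

Shortlist on 100 × (1 − hot diameter/cold diameter), using the same achieved heating rate throughout. Record that rate, the distribution weighting, the medium and the time since heating. Some batches, particularly PVA-poor ones, may still barely respond, and only the release assay will show whether shrinking expels dye.

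Keep the overnight curves for locating transitions. If you move to PBS, read promptly alongside a water control, because hot PNIPAM can aggregate for hours in salt.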